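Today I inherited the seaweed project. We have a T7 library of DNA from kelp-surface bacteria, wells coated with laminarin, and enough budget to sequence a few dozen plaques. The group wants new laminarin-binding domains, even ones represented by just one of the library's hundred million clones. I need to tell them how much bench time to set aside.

My estimate hinges on gain per round, which could be merely 15-fold, even eluting with sugar. To turn up reliably among my plaques, a clone should reach 10%, or odds of 1:9. That means log(0.11/10⁻⁸)/log(15), or six rounds. I will reserve time for eight.

Stopping at three is tempting because more clones survive, but mine would be buried among some 30,000 other phages. Since 15 is a tentative figure, I will seed insertless phage with a known binder, measure its rise by plaque PCR, and recalculate.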